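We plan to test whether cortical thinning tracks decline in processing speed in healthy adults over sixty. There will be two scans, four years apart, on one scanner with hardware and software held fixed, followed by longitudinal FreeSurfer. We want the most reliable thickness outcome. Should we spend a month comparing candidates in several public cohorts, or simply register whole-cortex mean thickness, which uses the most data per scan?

Best answer: Most people would worry first about a scanner upgrade between visits, but your fixed setup takes care of that.

I'd look harder at "uses the most data". More observations reliably help when they are repeats of one underlying quantity. When they are observations of different quantities, combining them also erases some of what distinguishes one subject from another, and the ratio of signal to noise may hardly move.

Cortical regions are different quantities. Their true thinning rates are only partly shared, and their errors are probably partly shared too. Registering the mean on size alone could pass over a better outcome, and leave you reading a weak correlation with processing speed as weak biology.

In healthy adults, whole-cortex averaging turns out to reduce slope variance and error by roughly the same proportion. Expect the mean to be respectable, around or somewhat above the middle of the regional list.

So spend the month. For each scientifically sensible candidate, estimate slope variance, S, from people with at least four scans across more than four years, fitting slopes in percent per year after removing nonlinear age trends, sex and scanner effects. Estimate error variance, E, as half the variance of percentage differences between scans days to weeks apart. Your reliability is S/(S + E/8). Rankings from single datasets agree poorly, so recalculate with different cohorts supplying S and E, and prefer a region to the mean only if its advantage persists.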